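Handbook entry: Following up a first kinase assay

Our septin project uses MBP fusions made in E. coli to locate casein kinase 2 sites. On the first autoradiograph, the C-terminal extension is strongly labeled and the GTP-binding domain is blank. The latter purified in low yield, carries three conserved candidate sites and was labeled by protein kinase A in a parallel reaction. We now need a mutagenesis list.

The blank construct carries conserved candidates in a domain that may have folded badly. Labeling by another kinase does not show that they were accessible.

1. Subclone roughly 120 residues around each cluster, because shorter pieces sometimes label when their parent cannot. The frequency is unknown.
2. Assay both lengths with inactive-kinase controls to exclude contaminating activity.
3. Shelve the domain only after short, soluble versions fail, since earlier negatives are ambiguous.
4. List conserved sites from every positive region, because intensity does not predict function.
5. Verify them in native septin, because cutting exposes buried residues.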